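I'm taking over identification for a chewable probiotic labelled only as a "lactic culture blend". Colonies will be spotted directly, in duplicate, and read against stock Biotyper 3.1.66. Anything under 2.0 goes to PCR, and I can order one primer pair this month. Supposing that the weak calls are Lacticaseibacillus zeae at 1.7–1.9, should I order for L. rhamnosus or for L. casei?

The argument for L. casei is neat. It is the closest relative of L. zeae and has a single reference spectrum, whereas L. rhamnosus has thirteen and ought to find itself.

But that eliminates a candidate because a search failed to return it, which works only if the search reliably recognises that candidate. A species can be plentifully represented and still lose to a similar one, probably when the particular strain is missing or the measurement is rough.

My tablet strains and quick smears could fit both conditions. I might spend the order on a negative PCR, and leave out a species that is really there.

Counting references won't tell me the direction. Practical experience with this library does, though it comes from one laboratory: a directly spotted probiotic colony called L. zeae at 1.7–2.0 is most likely L. rhamnosus.

I'll order that pair, choosing primers shown to reject both L. zeae and L. casei. Those species and L. paracasei will be my negative controls, alongside a known L. rhamnosus. Positives will go for 16S sequencing as independent support before I change any names.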